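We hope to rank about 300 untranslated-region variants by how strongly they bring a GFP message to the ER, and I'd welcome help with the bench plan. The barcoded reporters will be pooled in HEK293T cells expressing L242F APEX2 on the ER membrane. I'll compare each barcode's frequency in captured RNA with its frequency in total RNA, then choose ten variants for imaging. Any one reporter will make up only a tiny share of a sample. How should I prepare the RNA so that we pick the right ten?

Your ranking depends on how many molecules of each reporter reach the eluate. With only a handful, chance reshuffles the order, and further PCR merely copies that handful.

The most important choice is therefore the probe. The familiar 0.5 mM biotin-phenol restricts RNA yield at the ER in these cells. Increasing it to 5 mM lifts yield but also captures substantially more off-target RNA, which would blur the difference between well and poorly localized reporters. Use 5 mM biotin-aniline, which gives you more material without a substantial rise in that background. The benefit is quantity, so don't expect sharper ER specificity than the standard recipe provides.

1. Grow replicate cultures to about 90% confluence. Incubate them in 5 mM biotin-aniline for 30 minutes at 37°C.
2. Meanwhile, prepare a quencher containing 10 mM sodium ascorbate, 10 mM sodium azide and 5 mM Trolox.
3. Working one dish at a time, add hydrogen peroxide to 1 mM for 10 seconds, then quench three times. This pulse retains specificity and most of the yield of a full minute.
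4. Extract with TRIzol immediately. Digest with DNase I for 30 minutes at 37°C, purify, and set aside some total RNA as input.
5. Bind the remainder to blocked streptavidin beads for 40–50 minutes, using 10 µL per 50 µg of RNA.
6. Wash in 1 M NaCl buffer, then 4 M urea with 0.1% SDS, and finally PBS.
7. Elute in 95% formamide, 10 mM EDTA and 1.5 mM biotin for 5 minutes at 50°C and 5 minutes at 90°C. Repurify the RNA.
8. Reverse-transcribe the eluates and inputs, then amplify and sequence the barcodes.

Label every replicate with 5 mM biotin-aniline and the 10-second pulse, rank variants by their mean log2 ratio of captured to input frequency, and take the top ten to the microscope.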